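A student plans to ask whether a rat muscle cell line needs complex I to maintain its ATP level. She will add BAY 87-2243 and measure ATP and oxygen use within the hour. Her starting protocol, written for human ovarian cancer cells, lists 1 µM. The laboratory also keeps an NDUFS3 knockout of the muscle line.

**1. Would unchanged ATP at 1 µM show that complex I is dispensable?**

No, because the enzyme might still be working. One mouse melanoma line needs about twenty times that dose for acute blockade, even though 1 µM slows its growth. No general rodent rule is established, so she must measure her own cells' requirement.

**2. How should she find the dose?**

She should test lower and higher concentrations, with equal DMSO of at most 0.1%. Each run records basal oxygen use, followed by inhibitor, oligomycin, FCCP titrated beforehand, and rotenone with antimycin A. Her candidate is the lowest concentration that wipes out maximal respiration.

**3. Should she reject a candidate far above 1 µM?**

Not for its size. She should grow parental and knockout cells with drug or vehicle for 72 hours in high-glucose medium supplemented with pyruvate and uridine. After permeabilization, treated parental cells should make ATP from succinate but little from pyruvate/malate. If that holds and only parental growth slows, she should use the dose. If knockouts slow, she should change dose or drug.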